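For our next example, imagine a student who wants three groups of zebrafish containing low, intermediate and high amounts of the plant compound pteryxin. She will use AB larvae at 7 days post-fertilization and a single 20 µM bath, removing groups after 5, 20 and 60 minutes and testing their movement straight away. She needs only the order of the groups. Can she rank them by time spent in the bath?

Data like these arise as a compound passes from water into an animal, and the amount inside at testing is whatever has entered minus whatever has been lost. Time in the bath is a good guide to rank as long as that balance keeps growing.

You'll remember where this goes wrong. In AB larvae of this age, the body level from 5 mM sodium valproate is about two-thirds lower at 18 hours than at one. With 20 µM pteryxin it is about a fifth lower. Overnight results aren't uniform across laboratories, so someone comparing an hour with a night should measure levels in their own fish.

Now look at her times. The longest is 60 minutes. From 5 to 60 minutes, in these larvae and at this pteryxin concentration, longer soaks do give higher levels. Her whole experiment lies on the rising part of the curve, and she makes no claim that doubling the time doubles the amount. She should label the groups low, intermediate and high in order of soak length, and run the experiment.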